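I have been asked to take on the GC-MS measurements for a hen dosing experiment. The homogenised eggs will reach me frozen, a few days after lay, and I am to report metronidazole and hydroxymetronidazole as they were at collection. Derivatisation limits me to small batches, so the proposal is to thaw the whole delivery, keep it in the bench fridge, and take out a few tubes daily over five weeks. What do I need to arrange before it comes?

My first thought is derivatisation yield, but the bigger error would come before I add any reagent. Thawed egg homogenate loses these residues at 4 °C. By the one-month mark I would typically be missing over half the drug and about three quarters of the metabolite, and faint positives might be gone entirely. That happens in the tube, so using GC instead of LC changes nothing. My later batches would simply look cleaner than my early ones, even with perfect internal standard recovery.

So I need space at −20 °C, and I will take out only each day's tubes. Both compounds are stable there for a month, counted from collection, which means five weeks is too slow. I must add runs or share the work.

I will also ask how the tubes are to be kept before dispatch. If any have had weeks in a fridge, I cannot calculate back, so their positives go down as lower limits and their negatives as unresolved. I am booking the freezer shelf and three weeks of instrument time.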